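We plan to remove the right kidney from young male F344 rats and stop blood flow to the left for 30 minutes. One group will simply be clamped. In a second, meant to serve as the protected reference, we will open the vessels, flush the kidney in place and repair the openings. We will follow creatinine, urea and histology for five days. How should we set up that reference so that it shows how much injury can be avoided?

Most people would flush with cold saline, reasoning that cooling protects. Yet at 30 minutes this leaves more injury than warm clamping. Clamped kidneys are recovering by about day 3, while saline-flushed kidneys show raised creatinine, urea and necrosis through about day 5. Results differ between labs, so the design must let you check this.

Assume, for bookkeeping, that contributions to injury add. Let I be the injury from clamping, V the contribution of vessel incision and repair, and F the net effect of flushing, including cooling, pressure and washout.

- Clamping alone gives I.
- Vessel surgery without flushing gives I + V.
- A saline flush gives I + V + F(saline).
- A flush with histidine-tryptophan-ketoglutarate (HTK) solution gives I + V + F(HTK).

Your planned comparison yields V + F, so it cannot separate the flush from the surgery, which may contribute. Subtracting the second line from a flushed group isolates F. Subtracting one flushed group from the other isolates the fluid, and here HTK causes less injury, judged by urea over the first three days. That does not establish that HTK beats no flush.

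The procedure follows from these subtractions.

1. Run all four groups together with shams, using both fluids at 4 °C. Match ischemia time across ischemic groups and pressure across flushed groups.
2. Estimate the day 1 difference d and standard deviation s in a pilot. Use about 16(s/d)² + 1 rats per group, plus losses, for 80% power at a two-sided α of 0.05.
3. Measure creatinine and urea at baseline and on days 1, 3 and 5. Score necrosis blind on days 3 and 5.
4. Confirm that shams stay normal and clamp-only rats are recovering by day 3. Examine your surgery if all three incised groups do worse than clamping alone.

Keep saline only if it does as well as both HTK and unflushed surgery, with narrow confidence intervals. Build your reference on HTK at 4 °C, with the unflushed surgical control beside it.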